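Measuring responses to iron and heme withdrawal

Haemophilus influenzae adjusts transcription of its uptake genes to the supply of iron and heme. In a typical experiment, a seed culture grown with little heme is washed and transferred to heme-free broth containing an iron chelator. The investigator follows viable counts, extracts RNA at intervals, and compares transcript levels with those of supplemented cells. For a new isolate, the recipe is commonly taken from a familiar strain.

Growth up to the moment of harvest does not establish that the RNA is usable. A sensitive strain may multiply normally for about an hour and a half and decline only mildly afterward, yet already give RNA too variable for Q-PCR at its peak. The likely reason is that internal heme becomes scarce before cells lose the ability to form colonies.

Counts should therefore be taken every 30 minutes until well past the final harvest. A reproducible fall makes the preceding samples doubtful, and the remedy lies in the seed culture. Prepare two-hour seeds over a range of heme concentrations. Tolerant strains manage with 0.1 μg/ml, whereas sensitive strains need about 2 μg/ml. These values rest on limited evidence and should be retested for each strain and medium.

After washing and depletion, compare total RNA and target yields in independent cultures at all sampling times. Select the leanest seed that maintains viability, gives consistent RNA, and permits reversible induction of hitA, tbp1 and hxuC relative to gyrA, with stable ompP2.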